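Measuring how fast cells recycle their contents usually involves blocking the final digestion step and counting the labelled structures that pile up. Prolonged treatment, however, can alter counts in mutants that lack this recycling pathway, possibly by disturbing other cell functions. Any surplus is mistaken for recycling.

Food microbiologists apportion honey's antibacterial activity by removing its peroxide with catalase. The enzyme also lessens the growth delay caused by methylglyoxal, a separate constituent, so peroxide's share can come out too large. Both methods charge a reagent's entire effect to one process.

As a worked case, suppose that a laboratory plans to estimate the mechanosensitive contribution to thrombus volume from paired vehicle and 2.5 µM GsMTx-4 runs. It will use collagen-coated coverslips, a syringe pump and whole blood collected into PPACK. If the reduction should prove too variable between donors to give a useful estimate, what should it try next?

More donors or more peptide are tempting, but the quantity itself is a difference made by one inhibitor. Where an inhibitor touches two contributors, that difference contains both, and averaging only sharpens the mixture. Here P2X1 occupies methylglyoxal's position. This ATP-gated channel assists thrombus growth in whole blood, and 2.5 µM GsMTx-4 reduces its calcium responses by about 40%. The mechanosensitive estimate can therefore run high, and raising the dose might worsen matters, as longer exposure can in the recycling assay. Whether P2X1 also explains the scatter is unknown.

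The next experiment should hold P2X1 fully blocked. Establish that 1 µM NF449 eliminates the calcium response to 10 µM α,β-methylene ATP in washed platelets supplied with calcium and 0.32 U/mL apyrase. Then divide each donation among vehicle, GsMTx-4, NF449 (N) and both drugs (NG), with equal solvent. Calculate 100 × (1 − NG/N) donor by donor, and if that remains noisy, spend the extra donors on this comparison.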